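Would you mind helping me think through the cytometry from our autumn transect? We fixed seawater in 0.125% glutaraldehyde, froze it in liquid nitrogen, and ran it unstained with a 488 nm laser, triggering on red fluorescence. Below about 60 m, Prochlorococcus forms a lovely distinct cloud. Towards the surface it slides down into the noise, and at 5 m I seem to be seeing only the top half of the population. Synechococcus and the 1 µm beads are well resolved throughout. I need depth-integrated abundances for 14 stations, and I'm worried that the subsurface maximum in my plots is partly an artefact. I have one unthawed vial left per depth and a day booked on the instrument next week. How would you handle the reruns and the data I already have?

Your maximum is probably partly artefactual, because surface cells carry less chlorophyll and fall below the trigger.

Optimise on a spare or low-priority surface sample first. Raise the red gain, lower the threshold and run slowly, checking against 0.2 µm filtered seawater. Then thaw shallow vials just before running, with beads, plus a few deep ones for comparison. SYBR Green on a split can help, but dim Prochlorococcus overlap heterotrophs.

For existing files, fit a truncated lognormal to red fluorescence wherever the peak is visible, or double the count above the mode on a log axis. Validate this against the reruns. Without a visible peak, report a minimum.

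Integrate by trapezoids with and without corrections, flag corrected depths, and see whether the maximum survives.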